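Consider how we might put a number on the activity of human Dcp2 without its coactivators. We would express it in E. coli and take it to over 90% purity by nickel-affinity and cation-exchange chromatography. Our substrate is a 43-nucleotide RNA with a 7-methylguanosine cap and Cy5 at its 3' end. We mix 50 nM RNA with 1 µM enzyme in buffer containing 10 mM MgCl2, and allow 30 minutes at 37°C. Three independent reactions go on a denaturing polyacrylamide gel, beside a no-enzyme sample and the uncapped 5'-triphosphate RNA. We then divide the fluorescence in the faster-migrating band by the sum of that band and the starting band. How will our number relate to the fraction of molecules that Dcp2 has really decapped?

The Cy5 sits at the 3' end, so it stays with the RNA when Dcp2 releases m7GDP. Substrate and product each carry one dye, and their fluorescence counts molecules equally. The 5'-monophosphate product runs slightly ahead of capped RNA, close to our triphosphate marker, a shift that a suitable denaturing gel can resolve at this length.

Could the faster band be a nuclease product instead? Trimming from the 3' end would remove the label, while internal cleavage would generally give shorter fragments or a ladder. To mimic decapping, a contaminant surviving two columns would have to cut almost exclusively beside the 5' end. That is far less likely than 1 µM Dcp2, supplied with magnesium, performing its usual reaction. The no-enzyme lane shows any uncapped RNA or breakdown already present.

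Our ratio should therefore closely match the fraction really decapped, after correction for any starting signal in the faster band. Loading differences cancel within each lane, and the three reactions give us the precision of that 30-minute value.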